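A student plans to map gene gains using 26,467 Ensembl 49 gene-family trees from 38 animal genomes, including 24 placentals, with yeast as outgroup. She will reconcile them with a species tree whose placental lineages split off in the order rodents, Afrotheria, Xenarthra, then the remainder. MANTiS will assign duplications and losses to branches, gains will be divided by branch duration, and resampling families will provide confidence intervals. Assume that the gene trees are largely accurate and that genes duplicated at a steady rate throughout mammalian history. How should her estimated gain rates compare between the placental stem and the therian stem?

Her species tree has rodents branching first, whereas they belong with primates inside Boreoeutheria, with Afrotheria and Xenarthra outside that group. This matters because reconciliation treats the species tree as correct. An accurate gene tree joining mouse and human to the exclusion of elephant can fit her tree only through a duplication before the placental common ancestor, followed by several losses.

That conflict will recur in most families with the relevant species, potentially adding thousands of false gains to the placental stem. The therian stem largely escapes, because the marsupial–placental split is unaffected by the error.

**Her estimated gain rate will therefore be much higher on the placental stem**, even though the true rates are equal, and excess losses will appear on the following branches. Dividing by duration will not remove the peak, and resampling families will merely put confidence intervals around a biased value. She should move rodents into Boreoeutheria and repeat the reconciliation, either leaving the placental root unresolved or comparing its plausible arrangements.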